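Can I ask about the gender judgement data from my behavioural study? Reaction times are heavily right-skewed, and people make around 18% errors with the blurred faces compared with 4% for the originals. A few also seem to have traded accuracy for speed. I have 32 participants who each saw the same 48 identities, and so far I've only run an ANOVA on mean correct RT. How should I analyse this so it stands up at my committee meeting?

I'd fit trial-level mixed models to both RT and accuracy. Your ANOVA ignores variation between faces, and correct RTs alone can mislead when error rates differ this much.

Remove anticipations under about 200 ms and extreme lapses, say over 3 seconds, and report how many you lost. In R's lme4, model correct trials with log(RT) ~ blur + (1 + blur | participant) + (1 + blur | identity). Fit accuracy with the same predictors using glmer and the binomial family. If either fit is singular, drop the random correlations first. Consider adding face gender and its interaction with blur, since blurring may bias people towards answering "male".

For the trade-off, plot each person's blur effect on RT against their blur effect on errors, and plot accuracy by RT quartile. If blur makes people both slower and less accurate, a trade-off alone can't explain it. Keep the fast, error-prone participants unless they're near chance, and show the results with and without them.

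If the trade-off is central to your claim, a hierarchical drift diffusion model can separate evidence quality from caution, though 4% errors gives it little to work with for the originals.

For the committee, bring the RT ratio and error odds ratio with 95% confidence intervals, your residual plots, and the original ANOVA for comparison.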